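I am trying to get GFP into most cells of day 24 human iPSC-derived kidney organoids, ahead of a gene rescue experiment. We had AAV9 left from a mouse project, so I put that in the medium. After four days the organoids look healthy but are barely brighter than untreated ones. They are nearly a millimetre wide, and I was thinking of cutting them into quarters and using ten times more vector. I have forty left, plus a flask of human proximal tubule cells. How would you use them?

Leave them whole and spend some on a capsid comparison led by AAV6. AAV9 earned its name in animals and can leave cultured kidney organoids dark, whereas AAV6 can light up nearly the entire structure. Quartering would do little for a capsid that transduces even exposed cells poorly.

1. Obtain one GFP cassette in AAV6, AAV2 and AAV9. Test each on organoids and tubule monolayers, with untreated controls.
2. Count dissociated sibling organoids and a spare monolayer well. The volume to add in mL is cell number × 100,000 ÷ titre in vector genomes per mL.
3. Pipette it into the medium, keeping each organoid suspended in its own low-adhesion well.
4. After 72 hours, image, dissociate and score live single cells against the controls. If AAV9 also fails in monolayers, thickness is not the whole explanation.
5. Section reserved organoids, staining with LTL for proximal tubules and for PODXL to identify podocytes. Support for AAV6 in organoids is limited to imaging, so verify core and lineage coverage yourself.

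Then titrate the winner with your rescue gene, keeping the lowest effective dose that leaves viability and injury markers unchanged.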